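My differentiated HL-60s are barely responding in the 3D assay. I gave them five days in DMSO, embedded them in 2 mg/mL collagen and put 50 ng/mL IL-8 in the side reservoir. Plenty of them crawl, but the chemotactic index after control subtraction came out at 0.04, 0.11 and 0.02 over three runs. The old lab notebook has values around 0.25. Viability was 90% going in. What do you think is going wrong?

Most likely your cells have too little IL-8 receptor, as DMSO-differentiated HL-60s often crawl well but respond weakly to IL-8. Check whether the notebook used the same attractant and subtraction, then run 100 nM fMLP in the reservoir alongside IL-8.

1. If only fMLP works, stain for CXCR1 and CXCR2, and try fresh IL-8 with 0.1% BSA at 50, 200 and 500 ng/mL.
2. If both fail, check CD11b for incomplete differentiation. Thaw a low-passage vial, use 1.3% DMSO and compare days five to seven.
3. If differentiation looks good, check the gradient with 10 kDa fluorescent dextran, and fix any leaks or gaps around the gel.

If you subtracted a uniform IL-8 control, check its own index. It may retain a weak gradient, possibly from collagen binding, so if positive, compare against IL-8-free and reversed-gradient gels instead.

If IL-8 is essential and receptors stay low, use primary neutrophils or CXCR2-expressing HL-60s.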